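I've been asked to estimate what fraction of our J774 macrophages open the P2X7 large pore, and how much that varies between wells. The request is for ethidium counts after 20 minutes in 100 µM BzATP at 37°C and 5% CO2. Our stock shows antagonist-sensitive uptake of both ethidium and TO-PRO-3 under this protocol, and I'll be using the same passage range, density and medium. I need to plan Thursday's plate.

An ethidium count can mislead when it is the only evidence for the large pore. HCLE corneal monolayers stain with ethidium about as widely as fibroblasts do, although they start later and admit no detectable TO-PRO-3. That would matter if I had an uncharacterized cell type or new culture conditions.

These macrophages already admit both dyes in an antagonist-sensitive way, under exactly the conditions I'll use. A second dye would give me the same answer, so ethidium is enough.

First, I'll seed replicate wells at our usual density and check on Thursday that the cells are healthy and attached.

Second, I'll divide them among vehicle, BzATP, and BzATP with our selective P2X7 antagonist. Vehicle gives me background staining, and the antagonist shows whether the day's uptake depends on the receptor. I'll spread the treatments across the plate so that none sits entirely on an edge.

Third, I'll preincubate the antagonist wells for our standard time, with matching solvent in the others.

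Fourth, I'll add ethidium at the usual concentration, then 100 µM BzATP or vehicle, and hold the plate at 37°C and 5% CO2. Staggering the additions will let me photograph every well at 20 minutes.

Fifth, I'll take fluorescence and transmitted-light images at preset positions with fixed exposures. Using one threshold throughout, I'll divide ethidium-positive attached cells by all attached cells and multiply by 100.

Finally, I'll calculate the mean and standard deviation across wells for each treatment. High vehicle staining or a failed antagonist would send me back to check the cells and reagents. With those controls in order, I'll report the ethidium-positive percentage above vehicle as our estimate of pore-forming cells. I'm booking the microscope for the plate as requested.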